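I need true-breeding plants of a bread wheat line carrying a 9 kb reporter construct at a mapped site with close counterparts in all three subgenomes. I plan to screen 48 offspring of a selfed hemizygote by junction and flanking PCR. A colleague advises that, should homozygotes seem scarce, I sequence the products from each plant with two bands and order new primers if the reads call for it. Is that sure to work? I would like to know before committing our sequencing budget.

Without those reads, you could discard the plants you want. When both target copies are too long to amplify, flanking primers can produce a same-sized band from a related locus, likely a homeolog, so homozygotes pass as hemizygotes. That error is established at one T-DNA site in hexaploid Camelina. Your wheat site has close copies, so it deserves the same check.

Yes, sequencing will tell you whether a band is off target, provided the reads cover bases that distinguish the copies. Whether you then get true-breeding plants depends on the family containing homozygotes, and any new primer pair has to pass the controls below.

1. Genotype at least 12 carriers. Your 48 seedlings should supply about 36. If roughly a third lack the flanking band, accept the gel calls and spend nothing on sequencing.
2. If few or none lack it, sequence the flanking and junction products of each two-band plant. Budget two reads per plant, plus one for a wild-type flanking product. Don't economize by letting one plant represent the rest, because primers that go astray in homozygotes still read correctly in hemizygotes.
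3. Align each flanking read to the wheat portion of the junction read, and inspect positions where the A, B and D copies differ. Agreement supports hemizygosity. Consistent disagreement identifies an off-target band and, if the wild type agrees with the junction, a probable homozygote.
4. If there are off-target bands, design primers that both span a wider interval and have more 3' mismatches to the homeologs. Rerun the family. Score carriers that lose the flanking band as homozygous, as long as the wild type and on-target siblings still give it.
5. If every carrier's band is on target, treat the insertion as possibly abnormal and move to an independent reporter line.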